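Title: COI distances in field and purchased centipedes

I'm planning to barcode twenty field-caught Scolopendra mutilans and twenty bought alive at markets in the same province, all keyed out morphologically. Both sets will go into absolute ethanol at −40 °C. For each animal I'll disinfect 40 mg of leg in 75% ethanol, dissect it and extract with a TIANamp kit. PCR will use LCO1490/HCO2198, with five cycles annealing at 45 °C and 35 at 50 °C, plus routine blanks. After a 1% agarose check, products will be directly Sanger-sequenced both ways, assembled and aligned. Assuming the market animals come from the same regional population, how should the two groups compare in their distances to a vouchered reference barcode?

Let's walk both groups along the bench and look for anything that could change the sequence we read. The market animals arrive alive, so they escape the heating and drying used for medicinal specimens. Cold absolute ethanol dehydrates tissue and suppresses nucleases without altering bases. The 75% wash won't destroy all foreign DNA, but 40 mg of leg supplies overwhelmingly centipede template and avoids gut contents. Ethanol or salts carried over from the column could inhibit PCR, which would cost us a band without adding substitutions.

Could the permissive annealing amplify a nuclear COI copy or a symbiont? It could, and our gel wouldn't distinguish a product of the same size. However, leg muscle is rich in mitochondria, and direct Sanger sequencing reads the dominant template, also averaging out scattered polymerase errors. An interloper would usually show up as mixed peaks, a broken reading frame or a wrong database match. To separate our groups, it would also have to favour one, despite identical processing.

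So we expect overlapping distance distributions, with no systematic excess in market animals and probably some shared haplotypes. The absolute distances depend on where the voucher came from, but both groups should sit about equally far from it.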